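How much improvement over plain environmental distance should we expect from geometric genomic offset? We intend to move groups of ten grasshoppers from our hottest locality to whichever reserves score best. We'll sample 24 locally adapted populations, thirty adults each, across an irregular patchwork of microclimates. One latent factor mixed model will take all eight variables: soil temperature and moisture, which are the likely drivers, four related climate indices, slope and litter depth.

Much depends on your having likely causes alongside their close correlates, with only two dozen points to distinguish them. Redundant predictors would be harmless if their coefficients were accurate. In a small sample, though, the fit can give weight to a bystander and take it from a true cause.

Your four indices will compete with temperature and moisture in this way at each SNP. The resulting noise probably enlarges some reserves' offsets much more than others, shuffling their order. So you may see no improvement, and could do worse than environmental distance. It would be easy to conclude, wrongly, that local adaptation matters little to these insects.

You have better prospects if you fit each variable in its own model and combine the effects afterwards. This counts shared signal repeatedly, and theory doesn't guarantee that the trade pays. Its advantage under conditions like yours is known only from simulation.

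Standardize the variables, scaling the reserves to match. In LEA, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` for each variable k, with frequencies Y, environments X and K chosen from a genetic PCA. Bind the results into an eight-column matrix B. For L SNPs and source-to-reserve differences d, compute dᵀBᵀBd/L and prefer the lowest scores.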